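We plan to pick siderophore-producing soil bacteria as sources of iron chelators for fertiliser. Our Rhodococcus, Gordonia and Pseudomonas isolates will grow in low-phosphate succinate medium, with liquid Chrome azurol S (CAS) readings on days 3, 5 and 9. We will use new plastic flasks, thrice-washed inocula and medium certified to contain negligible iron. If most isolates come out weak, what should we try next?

Most people would blame contaminating iron for suppressing production, but your certified medium, plasticware and washing make that unlikely.

I would look at the use of one procedure for such varied candidates. Each has its own working range, and those tested outside it appear less capable than they are. In cell fusion assays, a shortened receptor repaired with a peptide performs poorly on the intact receptor's schedule, probably because it needs longer to engage.

Your isolates must all live on succinate, so you could abandon useful chelator sources that simply need different food. One carbon source cannot establish that a strain is weak. A Rhodococcus can look almost negative on succinate, just as a Pseudomonas can on glucose.

Next, grow every isolate in parallel on succinate and on 20 mM glucose, plus 5 mM benzoate if you can. Also try about 70 mM phosphate on several, since a tenfold reduction can lower titers almost threefold. Keep it if yields improve, and control its interference with CAS by diluting both supernatant and medium blank fivefold in water.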